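If the dose works, a drug developer assumes, the tissue level must have risen. But mice can benefit from a carbon monoxide donor with no measurable rise, probably because the assay lumps a little delivered gas with plenty that was already there.

Now think of fly brains. Certain regions are considerably bigger in males, yet standard compartment measurements miss them, because each compartment includes much else. In the brains, and probably in the mice, the unchanged majority sets the reading.

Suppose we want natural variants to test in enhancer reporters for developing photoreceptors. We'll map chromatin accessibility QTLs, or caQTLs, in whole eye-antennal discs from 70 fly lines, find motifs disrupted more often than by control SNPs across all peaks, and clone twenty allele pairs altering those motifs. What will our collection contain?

Notice that we're lumping again. Photoreceptor-specific sites are our delivered gas, our enlarged region, and the disc's other variants dilute their enrichment. So we'll mostly clone sites for tissue-wide factors, passing over the very variants we wanted.

We needn't abandon the measurement, as the drug developer does. We can redraw its boundaries. Take an independent single-cell ATAC atlas of discs at this stage, and extract each cell type's open regions. Test motifs set by set, with caQTLs and controls both taken from within the set, and correct for all those comparisons. Then choose variants altering the photoreceptor hits, after confirming that their regions open in cells expressing a candidate factor.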